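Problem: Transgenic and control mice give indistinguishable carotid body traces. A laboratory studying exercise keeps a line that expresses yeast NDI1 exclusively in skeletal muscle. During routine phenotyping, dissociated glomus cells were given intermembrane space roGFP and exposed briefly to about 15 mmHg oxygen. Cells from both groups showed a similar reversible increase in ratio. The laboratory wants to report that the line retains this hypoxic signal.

Assessment: Matching traces need a second look when the recorded cells themselves contain a bypass enzyme. In glomus cells, matrix-facing NDI1 can change the hypoxic decline in matrix ROS to an increase, even with complex I present, while the intermembrane space response appears ordinary. Matrix recordings are then needed to interpret the result.

In this line, NDI1 is confined to skeletal muscle. The isolated glomus cells use only their own respiratory chain, so their traces can be read at face value. Complete the routine procedure.

1. Use continuous recordings that include a stable baseline, the hypoxic period and reoxygenation. Confirm that both groups received the same oxygen level for the same time.

2. Measure background in a cell-free area at each excitation wavelength, and subtract it from the corresponding cell signal.

3. Calculate R = F400/F484 for every time point.

4. Find ΔR = R(hypoxia) − R(baseline) for each cell, taking the hypoxic reading before oxygen returns. A positive result means that the probe became more oxidized.

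5. Check that the ratio returns toward baseline afterward, which helps to separate a real response from drift.

6. End each recording with 0.1 mM hydrogen peroxide. Exclude cells whose probe fails to respond, using the same rule for both groups.

7. Average the cells from each animal, then estimate the difference between transgenic and control mice with a confidence interval. If the interval is wide, say that the response is present but that its relative size is uncertain.

Resolution: If these checks pass, report that glomus cells from this line retain the hypoxic intermembrane space signal. No additional probe is required for that conclusion.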